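A spectroscopist who sees only a crowded band of nuclear magnetic resonance peaks naturally assumes that the protein is unfolded. Yet folded proteins can clump at high concentration, erasing signals from their rigid cores. Dilution, helped by mild detergent, can bring those signals back. More generally, aggregation can hide a property that a thinner sample reveals.

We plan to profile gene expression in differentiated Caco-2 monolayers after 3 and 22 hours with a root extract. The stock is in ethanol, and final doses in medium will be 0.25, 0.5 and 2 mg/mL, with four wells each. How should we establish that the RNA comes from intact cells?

This preparation also contains material liable to clump as its concentration rises, so the strongest sample may be the least revealing. Hydrophobic constituents take the protein's place, and membrane damage is the property that could be hidden. Testing only 2 mg/mL could let an injury response pass as specific gene regulation. The resemblance stops short of mechanism, and detergent is no remedy with living membranes.

Lactate dehydrogenase (LDH) leakage can be absent at a precipitating dose and severe four to eight times lower, possibly because harmful constituents drop out of solution. Longer exposure can push the onset lower still.

1. Run seven twofold doses from 2 to about 0.03 mg/mL at equal ethanol, with vehicle and full-lysis controls.
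2. Check for precipitation by reading cell-free mixtures at 370 nm before and after a short, low-speed spin.
3. Measure LDH at both times, and never let a healthy MTT viability signal overrule it.
4. For each time, collect RNA only at doses below the first that exceeds 10% release.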